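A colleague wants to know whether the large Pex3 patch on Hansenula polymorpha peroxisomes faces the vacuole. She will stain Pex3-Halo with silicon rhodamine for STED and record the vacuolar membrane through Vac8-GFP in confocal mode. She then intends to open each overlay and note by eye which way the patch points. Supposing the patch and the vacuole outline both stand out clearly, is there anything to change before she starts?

The plan is sound. Extra care is needed when a faint, sparse signal, like that of Atg30 in STED, is turned into an intensity profile and correlated with Pex3. Noise then pulls r towards zero, and differences in abundance can resemble differences in colocalisation.

She is asking only where one large, clearly visible structure lies relative to another. That takes less signal, and no faint profile enters the answer. Circle fitting and correlation are unnecessary for her question. She should collect the images and score patch orientation directly from the overlays.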